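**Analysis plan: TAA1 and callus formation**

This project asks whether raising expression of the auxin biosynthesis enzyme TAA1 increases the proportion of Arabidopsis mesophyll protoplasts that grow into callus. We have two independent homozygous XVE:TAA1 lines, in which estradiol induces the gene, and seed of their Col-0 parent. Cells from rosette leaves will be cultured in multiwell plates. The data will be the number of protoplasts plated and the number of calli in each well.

**Rationale.** Col-0 will be the reference throughout. An uninduced XVE line may express enough of a dose-sensitive gene to change growth. Any benefit from this leak would enter the denominator of an induced-to-vehicle ratio and pull it toward no effect or inhibition. A genotype-by-dose interaction would also miss a benefit shared across doses.

**Schedule.** A pilot will establish when divisions begin. Cultures will be induced either at plating or just before that point, provisionally day 4, because expression may help more when cells are about to divide.

**Layout.** The first line and Col-0 will be isolated in parallel and plated at one density with the standard hormones. Each will have one untreated well and, for each induction day, wells receiving vehicle or 0.1, 1 or 5 µM estradiol, all at 0.1% DMSO. These 18 wells will be repeated in three independent isolations. If cells are scarce, 5 µM will be omitted.

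**Outcome.** Efficiency will be day-14 calli divided by protoplasts plated. Subsamples will be averaged to one value per well.

**Primary analysis.** We will fit genotype, treatment and their interaction, with isolation as a block. We will then estimate the transgenic minus Col-0 difference within each of the nine treatments, including untreated and vehicle, applying Holm's correction to the tests.

**Secondary analysis.** Contrasts within the line will locate the best dose and day.

**Interpretation.** We will plot efficiency against TAA1 transcript, measured by RT-qPCR in parallel Col-0, uninduced and induced cultures. An advantage without estradiol that shrinks at every dose will suggest that basal expression already reaches the optimum. Since insertion site or cell quality could also explain it, we will test the second line, mimicry by low IAA, and suppression by yucasin, which inhibits the step after TAA1.

**Limits.** The starting doses and days have narrow support and may not suit TAA1. Induced versus vehicle will be accepted if uninduced cells match Col-0 in both expression and efficiency.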